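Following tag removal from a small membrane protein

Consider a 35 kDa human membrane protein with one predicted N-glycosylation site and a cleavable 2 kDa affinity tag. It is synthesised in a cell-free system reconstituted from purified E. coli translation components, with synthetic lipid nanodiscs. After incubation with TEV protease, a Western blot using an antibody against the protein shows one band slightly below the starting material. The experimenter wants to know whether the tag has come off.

Small shifts should be interpreted in light of what the sample can contain. When a protein has been glycosylated and then trimmed, even a minimal remnant may matter. The one GlcNAc left by Endo H can visibly slow a membrane protein of this size, and adjacent Endo H and PNGase F digests are then used to test whether a gel resolves that remnant.

A system built from purified bacterial translation components has no N-glycosylation machinery. The predicted site is therefore empty both before and after protease treatment, and glycosidase digests would add no information. The shift can be read in the ordinary way, as evidence of cleavage.

To complete the check, run mock-treated and protease-treated samples in neighbouring lanes, loading lightly enough to keep the bands sharp. Probe one blot for the protein and a duplicate for the tag. A lower band that keeps the protein signal and loses the tag signal confirms removal. If tagged material remains at the original height, extend the incubation or add more protease.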